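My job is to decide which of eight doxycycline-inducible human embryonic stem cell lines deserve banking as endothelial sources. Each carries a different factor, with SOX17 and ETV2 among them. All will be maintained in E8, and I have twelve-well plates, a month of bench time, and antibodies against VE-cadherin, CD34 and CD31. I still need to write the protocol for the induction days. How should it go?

I am tempted to write one protocol and put all eight through it. But then every rejection would rest on a single environment. Whenever performance depends on setting, a poor candidate and a poorly accommodated one give the same number, and more replicates won't separate them.

What would I be fixing without thinking? The base medium, and whether the cells ever leave their first well. I couldn't deduce that these matter, as the mechanism is unsettled, but they do. SOX17 can sit below 5% VE-cadherin-positive unless replated, when it can exceed 40%. ETV2 can convert about three times as well in plain DMEM/F12 as in LaSR basal. I don't know the other six factors' preferences, so I could leave a useful line out of the bank.

I will therefore vary both before dropping anything. Each line gets LaSR basal, mTeSR and plain DMEM/F12, with added growth factors held constant and uninduced controls. In each medium, half the wells stay put. The rest get Accutase on day 2 and go onto laminin-511 fragment at about 18,000 cells/cm², with 5 µM Y-27632 and doxycycline. I'll record each marker and the converted cells per starting cell. Only a line that expresses its factor and stays low throughout, including at other densities and induction lengths, comes off my list.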